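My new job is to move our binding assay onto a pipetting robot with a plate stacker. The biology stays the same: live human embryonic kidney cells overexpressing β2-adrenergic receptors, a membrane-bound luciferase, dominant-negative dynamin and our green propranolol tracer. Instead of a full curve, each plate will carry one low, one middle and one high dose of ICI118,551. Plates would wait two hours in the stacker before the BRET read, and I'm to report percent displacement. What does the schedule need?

The wait in the stacker is the part I have to change, because it amounts to two hours at room temperature. With these cells and ligands, that makes low-dose ICI118,551 read higher than tracer alone, and the dynamin mutant doesn't stop it. Having a robot do the pipetting changes none of this.

With only three doses I'd have little curve shape to warn me. The low dose could show up as negative displacement, and I might waste days blaming the dispenser.

Incubating on ice gives ordinary competition again, so I need room for ice trays beside the deck. I also need tracer-only and tracer-free wells on every plate. Using 530/480 ratios, displacement will be 100 × (tracer-only − sample)/(tracer-only − tracer-free). I'll label the results as cold-incubation values, since temperature affects binding itself.

So I'll have the robot dispense 300 nM tracer and competitor at staggered times, and I'll bypass the stacker. Each plate gets two hours on ice, then 5 μM native coelenterazine, and goes straight into the reader at 27 °C.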